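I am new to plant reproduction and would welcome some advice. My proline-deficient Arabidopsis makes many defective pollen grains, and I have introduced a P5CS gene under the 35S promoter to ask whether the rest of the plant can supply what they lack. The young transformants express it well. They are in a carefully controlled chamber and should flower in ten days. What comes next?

When flowering begins, start watering with 100 mM NaCl, made with 5.84 g per liter, and repeat twice a week until the work is over. Good early expression is no guarantee, because this construct can go quiet just when pollen develops. Comfortable plants may then have no extra proline to offer, and culling the quiet ones may empty your trays. Mild salt can replenish the flowers without evidently aggravating the pollen defect.

Split the transformants, untransformed mutants and wild type into treated and untreated sets. Since salt induces native P5CS1, your key control is the treated mutant. Measure proline in three or more inflorescence samples per set. Treated transformants must be well above that control and close to untreated wild type before a lack of rescue means anything. Do check, as only one group's experience supports this regime.

Use flowers that developed during treatment for pollen counts and transmission crosses, and weaken the solution if wild-type grains deteriorate. Even a sound negative needs a tapetum-driven construct before you dismiss all neighboring tissues.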